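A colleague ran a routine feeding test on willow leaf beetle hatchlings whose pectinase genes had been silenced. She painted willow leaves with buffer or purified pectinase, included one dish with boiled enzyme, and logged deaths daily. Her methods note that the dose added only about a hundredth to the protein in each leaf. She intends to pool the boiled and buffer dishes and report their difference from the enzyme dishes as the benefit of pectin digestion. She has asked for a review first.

The telling detail is that the added protein lies on the surface, while the leaf's own protein is behind walls these hatchlings struggle to open. A hundredth of the total could be a substantial share of what they can use. Boiled enzyme may therefore rescue some larvae, and her pooled comparison would overstate catalysis.

One dish cannot settle this. She should repeat the test with full groups for buffer, active enzyme, verified inactive enzyme and an equal mass of albumin, plus galacturonic acid to test the product, all with the same wetting agent. Evidence on the size of the protein effect is limited, so she should pilot it or assume survival midway between buffer and active enzyme. Halving the gap roughly quadruples the larvae needed. For survival proportions p₁ and p₂, 80% power at the two-sided 5% level takes 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² per group, multiplied by 1 + (m−1)ρ for m dish mates with correlation ρ.

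In a Cox model accounting for dishes, active versus inactive enzyme then measures catalysis, and albumin versus buffer measures the protein benefit.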